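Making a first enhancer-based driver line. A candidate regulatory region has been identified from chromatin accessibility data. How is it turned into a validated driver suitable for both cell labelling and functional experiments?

Clone the region upstream of a minimal promoter and GAL4, integrate it at a defined site, and validate expression and function separately. Assuming you're working in Drosophila:

1. Take the whole accessibility peak with its flanks, usually 1 to 3 kb. Try two or three overlapping fragments, since many accessible regions aren't enhancers on their own, and check whether a Janelia or Vienna Tile line already covers it.
2. Clone into a vector such as pBPGUw and sequence it.
3. Integrate with phiC31 at attP2, confirm by PCR, and establish a stock. Allow two to three months.
4. Cross to membrane and nuclear UAS reporters, and co-stain with a cell type marker. Examine about ten animals, including both sexes, relevant stages and other tissues, alongside an enhancerless driver at the same site.
5. Use G-TRACE to reveal earlier expression that could confound phenotypes.
6. Test an effector with a predictable outcome, such as ablation or silencing, with driver-only and effector-only controls. Bright GFP doesn't guarantee enough expression for RNAi or rescue.
7. Compare driver-only flies with background-matched enhancerless controls for every phenotype you'll score. A fragment from the gene under study can itself disrupt one phenotype and mask its rescue, though how often is unknown. If yours does, use an unrelated enhancer covering the same cells, since changing activator or site keeps the fragment.

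If the pattern is too broad, trim the fragment or use split-GAL4. If it's absent, try a longer fragment or the native promoter, or use a T2A-GAL4 knock-in to capture the gene's pattern. For adult-only manipulation, add tub-GAL80ts, rear at 18°C and shift to 29°C.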